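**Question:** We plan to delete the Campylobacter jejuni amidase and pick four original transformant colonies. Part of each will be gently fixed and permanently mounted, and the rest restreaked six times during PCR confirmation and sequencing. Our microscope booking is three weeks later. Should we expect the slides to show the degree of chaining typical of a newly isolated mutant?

**Best answer:** A long gap between creating a defect and examining it can let cells recover, making the defect look mild. With this mutant, about five passages can remove the longest chains and improve growth, though sequencing finds no suppressor. That is why severity is judged from early isolates.

Whatever its unknown mechanism, the recovery requires living cells. Yours will be fixed straight from the original colonies, so neither the wait nor the restreaking of their relatives can give them any further chance to adapt.

So yes, expect the newly isolated phenotype, with chains ranging from short to extremely long. Keep your booking and measure the slides from the confirmed clones as planned.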